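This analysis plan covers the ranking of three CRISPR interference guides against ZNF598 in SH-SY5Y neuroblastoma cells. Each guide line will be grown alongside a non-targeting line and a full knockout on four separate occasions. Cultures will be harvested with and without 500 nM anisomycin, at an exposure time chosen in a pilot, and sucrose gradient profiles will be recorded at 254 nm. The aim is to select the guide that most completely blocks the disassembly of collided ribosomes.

Guides will be ranked by how well they prevent polysomes from shifting into 60S and 80S. An effective guide should leave stressed cells with more polysomes, less 60S and less 80S than the non-targeting line.

Halfmer shoulders will be delimited consistently and tabulated outside the score. They still form when anisomycin is given to knockout cells, so even a perfect guide would not be expected to abolish them. Including their raw area would understate inhibition, while knockout normalisation would magnify their noise.

For each replicate, we will divide the polysome, 60S and 80S areas by total ribosomal absorbance and define Δ as stressed minus unstressed. Each region yields a percentage inhibition of 100 × (Δnon-targeting − Δguide)/(Δnon-targeting − Δknockout). We will average regions where the controls differ well beyond noise and calculate uncertainty across the four occasions.

Altered unstressed profiles will prompt harringtonine runoff with puromycin labelling. The chosen guide will also be tested in knockout cells, where its effect should disappear. Because this composite has not been validated for knockdowns, we will show its components so that their agreement can be judged.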